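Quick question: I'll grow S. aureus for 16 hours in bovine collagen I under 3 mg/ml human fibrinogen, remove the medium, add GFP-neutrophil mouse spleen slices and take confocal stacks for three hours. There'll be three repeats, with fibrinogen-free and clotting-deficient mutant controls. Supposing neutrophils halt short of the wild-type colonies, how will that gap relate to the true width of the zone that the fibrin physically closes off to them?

I'm using cells as probes of a barrier, an approach built on leukocytes crawling through porous collagen. It assumes that they stay motile and advance until the mesh becomes too tight. Does that hold for mouse cells meeting human fibrin made by staphylococcal clotting factors?

My first worry is that a species mismatch could deprive them of grip. To create a false gap, it would have to stop them in an otherwise passable mesh. But mouse neutrophils can bind human fibrin, and their movement in three dimensions relies largely on squeezing, with little need for integrins. That makes the mismatch an unlikely explanation.

Could secreted bacterial products stop them early instead? Those should also act in the fibrinogen-free and clotting-deficient cultures, so neutrophils reaching those colonies would largely dismiss that. Several staphylococcal leukocidins and chemotaxis inhibitors also work poorly on mouse cells. At roughly several micrometres per minute, three hours should give nearby cells time to reach the boundary and accumulate.

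I'd therefore expect the gap to approximate the true width of the zone closed off to them, to within roughly a cell diameter. I'd measure it in three dimensions from the colony surface to the stalled neutrophil front, once that front has stabilised.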